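To measure how RNA moves between plant cells, researchers make leaf veins produce an RNA that bleaches the surrounding tissue. Mutants with poor movement ought to stay green. Some still bleach, probably because the RNA also travels in sap and through a less affected class of channels.

The general difficulty is that seeing an outcome tells you nothing about which road led there.

**Exercise**

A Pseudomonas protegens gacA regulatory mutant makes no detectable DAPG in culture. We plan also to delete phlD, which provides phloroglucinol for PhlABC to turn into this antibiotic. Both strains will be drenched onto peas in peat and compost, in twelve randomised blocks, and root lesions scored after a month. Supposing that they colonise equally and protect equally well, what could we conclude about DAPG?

**Solution**

The design closes one entrance to a pathway and records a distant outcome. If another entrance stays open, even an important pathway will appear idle. Healthy roots correspond to bleached leaves, and phloroglucinol arriving from the plant, compost or neighbouring microbes corresponds to RNA arriving in sap. We could end up searching for another antibiotic when DAPG was contributing all along.

The empty culture offers no reassurance. As it happens, losing gacA leaves enough PhlABC activity to make DAPG from added phloroglucinol. This is known in culture, whereas production in soil is inferred and the supplier is unidentified.

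We could therefore conclude only that phlD is dispensable, with DAPG's role unresolved. Add an in-frame phlA deletion in the same gacA background to the blocks. Separately, grow all three strains on agar with 50 µg/mL phloroglucinol or solvent alone, and measure DAPG by HPLC. Weaker protection from the phlA mutant alone, with feeding restoring DAPG only in the other two, would point to antibiotic finished from borrowed precursor.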